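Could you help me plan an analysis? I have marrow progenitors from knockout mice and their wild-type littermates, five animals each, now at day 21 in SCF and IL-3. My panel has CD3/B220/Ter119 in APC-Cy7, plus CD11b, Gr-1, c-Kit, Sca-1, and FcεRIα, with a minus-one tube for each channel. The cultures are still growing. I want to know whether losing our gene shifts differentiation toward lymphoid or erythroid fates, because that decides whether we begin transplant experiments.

Restain before comparing genotypes. Three-week IL-3 cultures are often dominated by mast cells, which bind antibodies nonspecifically and appear dimly positive against a fluorescence-minus-one (FMO) gate. A knockout that merely changes mast cell abundance could look like a lymphoid or erythroid phenotype.

For each genotype, prepare a full stain, a lineage FMO, and a full-panel tube with every lineage antibody replaced by a control matched for isotype, fluorochrome, and concentration. Pretreat all three with heparin and Fc block. Choose the lowest heparin dose that brings isotype staining near the FMO without dimming fresh marrow positives.

Most importantly, draw each boundary above the dim population in the corresponding isotype tube, and confirm that fresh marrow positives clear it. Then compare lineage-positive percentages with the mouse as the replicate, reporting lineage-negative FcεRIα-positive and FcεRIα-negative cells separately.

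Support for this approach is qualitative, so include an isotype tube without heparin. Its excess events should be mainly FcεRIα-positive and shrink with treatment. Base the transplant decision on differences that survive the isotype gate, and identify those cells with individual markers first.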